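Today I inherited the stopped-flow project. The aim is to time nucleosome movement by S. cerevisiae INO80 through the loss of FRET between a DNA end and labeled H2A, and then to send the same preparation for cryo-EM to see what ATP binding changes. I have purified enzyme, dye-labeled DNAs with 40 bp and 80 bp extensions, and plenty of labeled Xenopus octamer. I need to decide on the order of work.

Most people would load the octamer already in stock, see that the longer extension is about a hundred times faster, and carry on. But I should expect that ratio with frog or yeast histones alike. It would not reveal that frog histones make this enzyme roughly 45-fold slower, or that they hide the very rearrangement we want to image.

So the decisive step comes first. I will prepare yeast H2A, H2B and H3, and put the dye on yeast H2A. Yeast H4 is difficult to make in bulk, and the Xenopus version keeps rates within twofold, so I will use that.

Next I will assemble old and new octamers on the same 80 bp construct and compare single turnovers, with saturating enzyme at 40 nM and nucleosomes at 10 nM after mixing. I want a gel check that the signal reflects sliding, and at 30°C the yeast substrate would be almost spent in 15 seconds. I will run everything at 10°C, or else use about 80 µM ATP instead of 1 mM throughout.

After converting the signal to fraction remodeled, I will extract the rate constant k using y = p + (y0 − p)exp(−kt), in which y0 is the starting level and p the final one. If the substrates differ, I will make hybrids carrying only yeast H2A–H2B or only yeast H3. Each should give about sevenfold, and their product should account for the gap.

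Only then will I send the matched material for grids, with and without ADP/BeFx. We will classify the particles together, recover their sample identities, and examine bound nucleotide, lobe closure, unwrapped DNA and Arp8 module density. Good particles missing that module must stay in, as they could be the activated state. Its mobility is only inferred from faint density with an analog, so I will describe any connection to speed as a correlation.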